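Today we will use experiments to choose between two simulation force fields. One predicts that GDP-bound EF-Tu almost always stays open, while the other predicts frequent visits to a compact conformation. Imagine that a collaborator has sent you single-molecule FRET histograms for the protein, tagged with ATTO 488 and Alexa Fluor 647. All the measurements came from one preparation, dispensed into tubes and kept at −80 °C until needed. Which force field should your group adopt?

Most people would integrate the high-efficiency peak and pick the simulation that comes closest. Before you do, ask whether anyone measured that protein before it was frozen. Labeled EF-Tu can emerge from a thaw with an extra population between 0.9 and 1, even when flash-frozen in 25% glycerol.

Consider where that lands. Efficiency is 1/[1 + (R/R₀)⁶], so with R₀ = 53 Å, a compact distance of 41 Å gives about 0.82. The two peaks can blend, and you could select a force field because it reproduces a storage artifact.

Ask your collaborator to label a new batch and measure it promptly, holding it on ice in the dark. You want equilibrated GDP replicates, plus a nonhydrolyzable GTP analog to confirm the shift toward compact. Judge the simulations against those data, reproduced in at least three measurements from two purifications.

Admit an older GDP histogram only if its fraction above 0.9 falls within the variation of the fresh ones. The cause and frequency remain unknown, and one sound tube cannot vouch for its neighbors.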